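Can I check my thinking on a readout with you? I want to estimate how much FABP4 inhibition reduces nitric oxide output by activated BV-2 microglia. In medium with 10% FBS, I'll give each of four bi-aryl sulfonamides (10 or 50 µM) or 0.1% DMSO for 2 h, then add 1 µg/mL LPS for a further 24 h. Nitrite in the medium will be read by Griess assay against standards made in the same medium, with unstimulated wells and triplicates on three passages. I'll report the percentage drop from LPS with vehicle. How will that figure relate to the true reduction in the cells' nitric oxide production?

Let's follow a cell through the day. It gets two hours to take up inhibitor, then meets LPS, spends several hours inducing nitric oxide synthase, and releases nitric oxide for the rest of the incubation. The compound stays present throughout, and nitrite accumulates, so we measure total output over 24 hours. Some nitric oxide becomes nitrate, which Griess misses, but in the same medium that share should be similar across wells and largely cancel in our ratio.

Could we simply have fewer working cells? A day with 50 µM compound plus LPS might slow growth or kill some, and losing a fifth of the cells could mimic roughly a 20% drop. That would matter for a small effect, but nothing here points to substantial toxicity, and serum buffers the free drug concentration. A cell count or protein measurement on the same wells will size it up.

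Could the compounds interfere with the colour reaction? Griess reagent contains sulfanilamide, but its reactive group is the primary aromatic amine, so being a sulfonamide does not make a compound a competitor. Substantial interference is unlikely, and spiking the top dose into a nitrite standard would confirm that. Our matched standards already handle the medium's colour and serum effects.

So the percentage drop should be a good estimate of the true reduction in cumulative nitric oxide production. For the LPS-induced part, we subtract unstimulated nitrite from both readings first, since leaving it in slightly understates inhibition. For example, 30 µM with vehicle, 16 µM with compound and 2 µM unstimulated gives 47% uncorrected and 50% corrected. With comparable cell numbers, we can report that as the compound's effect at the nominal dose, while attributing it specifically to FABP4 would take a knockdown or an inactive analogue.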